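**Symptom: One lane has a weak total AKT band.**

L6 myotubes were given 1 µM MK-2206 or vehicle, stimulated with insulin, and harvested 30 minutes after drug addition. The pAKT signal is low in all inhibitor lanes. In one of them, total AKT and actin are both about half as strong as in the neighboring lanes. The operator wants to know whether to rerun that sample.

**Remedy:** Rerun it as an ordinary loading or sample problem. Treatment can lower total AKT when cells spend many hours in an ATP-competitive inhibitor, and actin then stays intact. Here the exposure lasted just half an hour, the inhibitor is allosteric, and actin faded too. Inspect a total protein stain for poor transfer or degradation, measure the lysate concentration again, and load equal amounts. Prepare fresh lysate if it has degraded. Once the lanes are even, calculate pAKT/total AKT normally, expecting MK-2206 to lower it.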